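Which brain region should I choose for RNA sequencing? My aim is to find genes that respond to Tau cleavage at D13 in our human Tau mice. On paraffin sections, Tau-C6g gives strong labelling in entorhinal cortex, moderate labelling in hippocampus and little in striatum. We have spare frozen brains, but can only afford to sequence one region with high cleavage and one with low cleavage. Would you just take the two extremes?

You don't yet have a map of cleavage. This antibody labels paraffin sections even from mice lacking its epitope, so you could be selecting regions for an unrelated protein. Dissect each region, run SDS-PAGE and blot with Tau-C6g, including recombinant human Tau cut with Caspase-6 as your positive reference. A region qualifies if it yields a Tau-sized band while matching wild-type tissue and uncut Tau do not. Don't make a bandless region your "low cleavage" comparator, though. The blot can fail to detect brain Tau that really is cleaved.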